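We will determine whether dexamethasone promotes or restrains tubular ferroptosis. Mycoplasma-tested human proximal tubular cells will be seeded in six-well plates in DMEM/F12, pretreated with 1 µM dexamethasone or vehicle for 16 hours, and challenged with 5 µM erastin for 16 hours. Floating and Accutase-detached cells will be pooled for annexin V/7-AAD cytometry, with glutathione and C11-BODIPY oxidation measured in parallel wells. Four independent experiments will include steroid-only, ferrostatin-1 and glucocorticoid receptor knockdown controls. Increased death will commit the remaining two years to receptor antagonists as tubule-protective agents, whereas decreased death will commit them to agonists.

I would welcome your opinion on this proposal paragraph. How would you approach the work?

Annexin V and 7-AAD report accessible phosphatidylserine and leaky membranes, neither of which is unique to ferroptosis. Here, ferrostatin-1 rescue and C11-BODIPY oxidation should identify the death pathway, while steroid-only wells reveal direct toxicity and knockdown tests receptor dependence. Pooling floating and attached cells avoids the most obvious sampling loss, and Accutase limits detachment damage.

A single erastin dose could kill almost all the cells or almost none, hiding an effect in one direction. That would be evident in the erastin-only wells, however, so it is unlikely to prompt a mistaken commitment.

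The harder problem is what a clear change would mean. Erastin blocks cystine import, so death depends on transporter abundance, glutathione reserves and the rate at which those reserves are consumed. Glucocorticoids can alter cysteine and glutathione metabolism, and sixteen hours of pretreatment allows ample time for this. A difference at sixteen hours could therefore reflect when death begins, whereas the programme depends on how many cells ultimately survive. Is it safe to assume that the two agree? Nothing in the design tests this, since every control is read at the same time. Reasoning suggests that a head start might fade, but gives no particular grounds to expect the groups to change places.

That they can has been observed experimentally. In proximal tubular cells, dexamethasone can sensitize to erastin at sixteen hours and protect by twenty-four, apparently because higher ferritin and lower labile iron come to outweigh the loss of glutathione. Support for that mechanism, and for its generality, is limited. Even so, a reproducible increase in death at the planned endpoint could direct two years towards blocking a receptor that is protective later.

One change is warranted: with pretreatment held constant, harvest parallel wells at about 12, 16, 20 and 24 hours, extending until erastin-only death is extensive. Calculate the steroid-to-vehicle viability ratio separately at each time. A consistent direction would support choosing a programme, while a crossover would mean that neither commitment is yet justified.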